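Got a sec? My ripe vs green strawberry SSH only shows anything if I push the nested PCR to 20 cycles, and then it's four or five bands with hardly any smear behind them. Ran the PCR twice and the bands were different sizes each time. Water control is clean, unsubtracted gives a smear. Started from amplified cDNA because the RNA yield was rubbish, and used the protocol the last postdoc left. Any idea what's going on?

It sounds as though only a handful of amplifiable molecules are reaching the PCR, so each run picks up different ones by chance. Real enriched products should recur and appear by 10 to 12 nested cycles, so I wouldn't clone these.

The likely causes, in order, are:

1. Too little cDNA went in. Amplified cDNA is easily lost during cleanup, so measure it after RsaI digestion. You want about 2 µg at roughly 300 ng/µl before diluting the tester. Pool parallel PCRs if you're short.
2. Ligation was poor. The unsubtracted control can still give a smear when it is. Compare a housekeeping primer pair with one gene primer plus the adapter primer, and religate with fresh buffer if either tester is below about 25%.
3. The inherited protocol has an error. Check it against the manual for an 8-hour first hybridization at 68 °C under oil, no denaturing of the testers when combining, a 200 µl final dilution and the 75 °C fill-in before PCR. A first hybridization beyond roughly 18 hours (the limit varies) can leave too few single strands to form amplifiable hybrids in the second. If yours ran that long, go back to 8 hours, or raise polyethylene glycol from 5% to 15% for the second to restart annealing.
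4. The cDNA was overcycled or had little diversity. Remake it from more RNA, stopping before the plateau.

Read the protocol, check the concentration and run the ligation test first, which takes an afternoon. If all pass, re-extract with CTAB and lithium chloride, which copes well with strawberry polysaccharides and phenolics. Next time, track a ripening gene such as pectate lyase to confirm enrichment.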